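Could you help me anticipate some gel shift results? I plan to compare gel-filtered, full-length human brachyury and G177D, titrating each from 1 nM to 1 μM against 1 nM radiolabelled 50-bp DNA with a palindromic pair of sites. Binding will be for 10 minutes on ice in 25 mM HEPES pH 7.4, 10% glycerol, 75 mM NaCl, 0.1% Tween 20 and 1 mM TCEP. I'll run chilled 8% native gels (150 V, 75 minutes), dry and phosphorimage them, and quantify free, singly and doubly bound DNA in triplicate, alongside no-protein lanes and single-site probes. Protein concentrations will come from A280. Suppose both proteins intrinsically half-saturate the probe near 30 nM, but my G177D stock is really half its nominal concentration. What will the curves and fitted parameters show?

The DNA responds to the protein actually present, while your horizontal axis records what you think you added. Each G177D lane will therefore resemble a wild-type lane at half that nominal concentration, provided the gel reports binding faithfully.

One possible distortion is aggregated protein holding DNA near the wells, where you might count it as doubly bound. To move the midpoint, it would have to capture a sizeable share of the probe at tens of nanomolar protein. That is unlikely with gel-filtered material in glycerol, Tween and TCEP. Any trapping should mainly affect the highest concentrations, and your single-site probes will help distinguish it from a discrete complex that requires both sites.

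Probe depletion is also small, since 1 nM DNA takes up roughly 1 nM protein at the midpoint, against 30 nM added. Ten minutes on ice is probably long enough as well: a rough association rate of a million per molar per second gives equilibration within a few minutes at 30 nM. Binding would have to be more than tenfold slower to matter, and identical kinetics would still preserve the ratio between your proteins.

Expect wild type to half-saturate near 30 nM and G177D near a nominal 60 nM, with curves of the same shape separated by 0.3 log units. Assuming the same intrinsic cooperativity, the singly bound band will peak at the same fraction, but at twice the nominal concentration. Both stepwise dissociation constants will double and their product will quadruple, while the Hill coefficient, cooperativity ratio and fitted plateau stay essentially unchanged. Your top G177D point is really 500 nM, still close to saturation. The single-site curve will shift twofold too, so the result will look just like a true twofold loss of affinity. Before interpreting such a shift, recheck A280 and measure active protein by titration against DNA well above the dissociation constant.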